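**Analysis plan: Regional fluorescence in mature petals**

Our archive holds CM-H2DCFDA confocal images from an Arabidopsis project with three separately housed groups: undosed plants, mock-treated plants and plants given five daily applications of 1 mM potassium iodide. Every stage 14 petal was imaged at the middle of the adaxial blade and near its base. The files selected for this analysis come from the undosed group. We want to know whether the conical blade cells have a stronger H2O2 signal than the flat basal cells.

A hasty assessment would wrongly reject these images for lacking a matching superoxide stain. That objection applies when developing buds are repeatedly given potassium iodide, which can raise superoxide while depleting H2O2 and so prevent a phenotype from being assigned to H2O2 loss alone. Findings differ among labs, and any later work on the iodide group should check the direction with dihydroethidium. Our selected petals came from plants that received nothing. No scavenger has altered them, so we will use a standard paired comparison.

1. We will link each image to its petal, flower and plant, and pair the blade and base fields from each petal.

2. We will confirm that both fields share the same laser power, gain and pinhole, with excitation at 488 nm and collection at 500–570 nm. Pairs with mismatched settings, saturation or torn tissue will be excluded.

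3. We will place equally sized regions over the epidermis in both fields, choosing them by anatomy without regard to brightness.

4. We will subtract each image's background from the mean intensity of its region.

5. We will calculate corrected blade intensity minus corrected base intensity for each petal. A difference is preferable to a ratio here because basal values may lie near zero.

6. We will average these differences within each plant, since petals from one plant are not independent. We will then report the mean across plants with its 95% confidence interval.

7. We will interpret an interval wholly above zero as evidence of a stronger signal in the blade. This is the expected direction, because flat basal cells lack the developmental rise.

The report will describe fluorescence as a relative indicator of H2O2, since the probe is imperfectly specific and loading may vary between cell types. It will make no claim that the regional difference causes cell shape.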